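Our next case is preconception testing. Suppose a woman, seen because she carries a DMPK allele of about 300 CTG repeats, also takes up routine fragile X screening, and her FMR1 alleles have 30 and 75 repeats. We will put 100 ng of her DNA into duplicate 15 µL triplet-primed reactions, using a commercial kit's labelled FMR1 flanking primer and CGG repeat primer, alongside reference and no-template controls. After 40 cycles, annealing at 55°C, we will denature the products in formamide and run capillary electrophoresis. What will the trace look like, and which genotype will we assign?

Let's imagine we reported the wrong genotype despite clean controls, and work backwards. What does her DNA contain that the references probably lack? The DMPK expansion, so we should ask whether the repeat primer could bind there and give false peaks.

A CGG-repeat primer on a CTG/CAG tract mismatches at every third base, which makes priming very poor even at 55°C. To see a product, we also need the labelled primer, and that binds beside FMR1 on the X chromosome, whereas DMPK is on chromosome 19. Any stray extension at DMPK would be unlabelled and have no facing partner for exponential amplification. Could it still soak up primer? Our 100 ng holds roughly 15,000 copies of the expanded allele, against something like a trillion primer molecules, so depletion is negligible.

The other thing our controls cannot see is whether her own longer allele amplified poorly. That matters mainly for very large expansions, and 75 repeats is comfortably within the range of these kits.

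So we expect a ladder of peaks three bases apart, stronger where both alleles contribute, stepping down at about 30 repeats and ending at about 75, with dips wherever AGG interruptions weaken primer binding. If the kit includes the opposite flanking primer, we also get full-length peaks at 30 and 75. Nothing should extend beyond 200 repeats, and DMPK contributes no signal. We assign 30/75, within about a repeat: one normal allele and one premutation, making her a fragile X premutation carrier who should be counselled accordingly.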